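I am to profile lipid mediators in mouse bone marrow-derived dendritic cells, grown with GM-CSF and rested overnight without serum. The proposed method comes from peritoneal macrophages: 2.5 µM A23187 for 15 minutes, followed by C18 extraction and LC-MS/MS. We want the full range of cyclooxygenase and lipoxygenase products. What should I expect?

The cells have changed while the strength of the test has not. A target that needs a bigger push can then give nothing, although it has the machinery. I remember that clusters of the enzyme CaMKII beta mostly escape the centrifuge setting that collects alpha clusters, probably by sedimenting more slowly, and so seem never to form.

If my cells are similarly hard to register, I'll see the abundant mediators and mistake the rest for missing pathways.

That is only a suspicion for dendritic cells. In polarised mouse marrow macrophages, brief ionophore can underperform, with sterile-filtered *Staphylococcus aureus*-conditioned medium giving substantially more COX and 5-, 12- and 15-LOX products, though labs disagree and the mechanism is unsettled. I'll therefore split one preparation between ionophore and 1% conditioned medium for 3 hours at 37 °C, with matched vehicles, a cell-free blank and viability measurements. If my suspicion is right, the medium should give a fuller profile, and I'll adopt it.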